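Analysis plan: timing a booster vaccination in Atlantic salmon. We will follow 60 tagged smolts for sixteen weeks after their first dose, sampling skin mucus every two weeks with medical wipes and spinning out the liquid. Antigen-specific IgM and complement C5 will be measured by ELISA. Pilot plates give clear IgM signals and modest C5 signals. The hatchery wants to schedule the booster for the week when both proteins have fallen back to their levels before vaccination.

We will first choose an absorbent for each protein. In salmon mucus, wipes tend to preserve specific IgM but lose C5, gauze does the reverse, and cotton loses both. Using wipes throughout could push C5 below detection while it is still elevated, making its decline appear complete too early. Evidence covers few products, so we will check ours.

Scraped mucus from about twenty spare fish will be split into 300 µL aliquots and loaded into 0.45 µm centrifugal filters containing comparable amounts of wipe or gauze, or no absorbent. After ten minutes at 13,000 × g and 4°C, matched aliquots will be assayed on one plate per protein, with a reference curve.

Recovery is 100 × absorbent concentration / control concentration. Each protein will be assigned the material giving high, consistent recovery in weak and strong samples. A nonsignificant loss alone will not qualify it.

After confirming adequate yield without skin damage, we will sample fixed body positions and keep materials in separate tubes. Only these samples will determine the booster date.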